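An almost blank chromatogram seems to say that a bacterial culture released no peptide. Yet a gel of detergent-treated culture liquid can show plenty. The peptide is probably wrapped in membrane vesicles that the chromatography's acid extraction fails to open.

Similarly, a reagent directed at a transporter's inner face seems a poor inhibitor until enough detergent lets it through the cell membrane. Both assays understate a target that is hard to reach.

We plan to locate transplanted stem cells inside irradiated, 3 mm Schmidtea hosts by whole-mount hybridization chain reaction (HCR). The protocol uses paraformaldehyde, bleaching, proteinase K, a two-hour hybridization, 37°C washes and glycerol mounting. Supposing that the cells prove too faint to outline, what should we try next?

Match the parts first.

| Case | Agent | Obstacle | Wrong conclusion |
|---|---|---|---|
| Peptide | Acid | Probably vesicles | Little product |
| Transporter | Inhibitor | Membrane | Partial effect |
| Graft | HCR reagents | Probably fixed tissue | Few surviving cells |

Poor access could make a healthy graft look sparse. However, the detergent fix doesn't transfer directly, as an SDS soak doesn't help planarian HCR.

Try DEEP-Clear S1 in place of digestion, for 30 minutes at 37°C after bleaching. It markedly raises both cell brightness and labeling at depth, whereas proteinase K mainly improves the latter and adds nothing to S1. Move the four 30-minute probe washes to room temperature, which roughly triples signal, and use ungrafted irradiated hosts to check specificity. Continue mounting in glycerol, because Scale S4 eliminates HCR fluorescence.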